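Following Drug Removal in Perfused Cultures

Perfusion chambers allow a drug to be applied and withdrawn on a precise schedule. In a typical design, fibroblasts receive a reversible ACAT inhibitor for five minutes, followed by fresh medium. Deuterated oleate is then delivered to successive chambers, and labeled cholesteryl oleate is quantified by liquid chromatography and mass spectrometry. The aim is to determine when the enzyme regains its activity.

Even five minutes of inhibition lets cholesterol gather near ACAT. Cellular esterification therefore overshoots after withdrawal and overstates recovery, whatever the detector. Instead, lyse each chamber in CHAPS and dilute 10 µL into 100 µL micelles containing excess cholesterol (1.8 mM, with 11.1 mM phosphatidylcholine and 9.3 mM taurocholate). Supply labeled oleoyl-CoA for ten minutes at 37°C, and report ester formed per milligram of protein relative to identically perfused vehicle chambers. Prior inhibition can survive this handling, but verify that for each compound using chambers harvested before withdrawal.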